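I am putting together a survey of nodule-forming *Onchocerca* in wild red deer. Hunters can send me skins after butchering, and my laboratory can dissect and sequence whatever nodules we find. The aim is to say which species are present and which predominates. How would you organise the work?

Your samples are sorted at skinning: *O. jakutensis* nodules follow the skin, while *O. flexuosa* nodules mostly remain in the fascia of the back muscles. Skins alone therefore cannot show that *O. flexuosa* is scarce, however much you sequence.

Be present before trimming, and examine matched skins and carcasses from deer chosen regardless of visible nodules. Search the inner skin, then the carcass fascia from shoulder blades to sacrum and over the thighs. Identify worms from both by morphology and nd5 or cox1. Judge predominance only from animals inspected on both surfaces.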